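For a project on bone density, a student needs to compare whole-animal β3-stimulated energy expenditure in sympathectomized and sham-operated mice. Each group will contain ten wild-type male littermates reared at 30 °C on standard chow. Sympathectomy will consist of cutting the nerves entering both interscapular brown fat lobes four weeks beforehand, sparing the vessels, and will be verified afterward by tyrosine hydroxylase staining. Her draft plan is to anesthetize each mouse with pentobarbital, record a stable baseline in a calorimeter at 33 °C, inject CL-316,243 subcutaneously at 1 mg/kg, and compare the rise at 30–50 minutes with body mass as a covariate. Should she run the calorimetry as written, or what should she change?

I start with the brown fat before surgery. In mice reared at 30 °C it receives little sympathetic drive and has modest thermogenic capacity, though it still responds to a β3 agonist. Cutting the nerves removes the remaining drive for four weeks. The groups may therefore differ only slightly, but that would be a legitimate answer to her question about these animals.

Next comes pentobarbital. It removes movement and handling stress and dampens central sympathetic output, which would worry me if she were testing a cold reflex. CL-316,243 acts directly on adipocytes, however, and pentobarbital leaves that response largely intact. The 33 °C chamber limits the cooling of an anesthetized mouse, and a stable baseline gives each animal its own reference.

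From under the skin, the drug enters the circulation and reaches both lobes, since their vessels were spared. A dose of 1 mg/kg should be near maximal, so small differences in absorption or denervation sensitivity shouldn't govern the result. Its action is sustained, and 30–50 minutes reasonably allows for uptake and chamber washout within the anesthetic period.

The drug also reaches other brown depots and white fat, whose responses could dilute or compensate for an interscapular deficit. Would that mislead her? It would if she wanted the output of that depot alone, but she wants whole-animal expenditure, so those tissues belong in the total. Body mass as a covariate avoids the distortion of dividing by weight, ten littermates per group is a reasonable size, and tyrosine hydroxylase staining already addresses incomplete cuts or regrowth.

I would have her run the calorimetry as written. I am confident that it is a sound comparison of whole-animal β3-stimulated energy expenditure between these groups.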